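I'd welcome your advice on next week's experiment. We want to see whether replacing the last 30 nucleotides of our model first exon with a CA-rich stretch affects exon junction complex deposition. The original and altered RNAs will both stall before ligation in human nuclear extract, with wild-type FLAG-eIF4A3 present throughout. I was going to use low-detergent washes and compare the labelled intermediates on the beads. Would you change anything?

Your beads will collect both deposited complexes and stalled RNA that eIF4A3 recovers without any deposition site. My bet is that spliceosomal proteins hold that second lot. It could hide a real loading defect.

Bind and wash in 1% Empigen BB throughout, and skip UV. The loose signal disappears, while the deposited core survives. Check that a 15-nucleotide first-exon control falls to tag-only levels. Run whole pulldowns beside 12% inputs, calculate (pulldown − tag-only background) ÷ input signal × 0.12, and judge your replacement by its recovery in Empigen.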